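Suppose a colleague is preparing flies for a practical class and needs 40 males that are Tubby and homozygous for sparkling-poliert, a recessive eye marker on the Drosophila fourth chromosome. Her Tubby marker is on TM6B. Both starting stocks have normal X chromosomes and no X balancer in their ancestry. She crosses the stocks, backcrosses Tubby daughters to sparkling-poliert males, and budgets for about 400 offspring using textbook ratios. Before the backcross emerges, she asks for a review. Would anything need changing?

Start by identifying which chromosome carries Tubby. Here it is TM6B, a third-chromosome balancer, and that makes her ordinary calculation the right one.

The question matters because a similar cross fails with affected stocks of the X balancer FM7-A, Tb¹. In those stocks the balancer is an X;4 translocation, with its essential X tip and its rDNA on an unmarked fourth chromosome. Making another fourth homozygous excludes that piece, and the balancer males die. The piece can also persist unnoticed in outcrossed flies with normal X chromosomes.

Those deaths come from losing the X tip and have nothing to do with the Tubby marker itself. Her males all receive a complete X, and neither stock descends from an X balancer that could have left the small piece behind.

Her steps therefore hold as planned. Crossing virgin TM6B females to homozygous sparkling-poliert males gives offspring that are all heterozygous for the eye marker. Picking the short pupae identifies the balancer carriers, and the females that emerge should be collected as virgins. Backcrossing them to sparkling-poliert males then gives each offspring a one-half chance of inheriting TM6B, a one-half chance of being homozygous for the eye marker, and a one-half chance of being male.

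These events are independent, so one fly in eight should be of the wanted class. From 400 offspring she can expect about 50, which leaves some room for chance and ordinary losses. To collect them, she should move the Tubby pupae to fresh vials and score the adults for sex and eye texture as they emerge.

She has no need for a diagnostic cross, a different balancer or a rescuing duplication. She should carry on with the cross as it stands.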